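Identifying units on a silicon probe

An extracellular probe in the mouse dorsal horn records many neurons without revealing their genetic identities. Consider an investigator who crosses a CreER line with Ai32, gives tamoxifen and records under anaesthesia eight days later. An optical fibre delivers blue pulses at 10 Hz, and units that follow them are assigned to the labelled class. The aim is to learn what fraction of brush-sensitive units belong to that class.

This design can miss most labelled neurons. About a week after induction, light usually leaves them below threshold, probably because little opsin has accumulated. Allow at least three weeks. Because that interval rests on one line, confirm it by patching labelled cells at several delays and measuring photocurrent at −70 mV during 500 ms illumination.

Next, measure spike probability and jitter at 0.1, 2 and 10 Hz under matching conditions, and identify units at a rate they follow. Even constitutive expression does not guarantee following at 2 Hz, although some populations manage 10 Hz.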